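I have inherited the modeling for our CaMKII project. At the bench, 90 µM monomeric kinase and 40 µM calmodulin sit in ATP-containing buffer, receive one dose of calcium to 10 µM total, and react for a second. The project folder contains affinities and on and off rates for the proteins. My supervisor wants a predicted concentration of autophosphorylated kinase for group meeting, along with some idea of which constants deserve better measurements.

My first move is to give each calmodulin lobe its own calcium binding and release equations, drawing on one conserved pool. There is just one ion per sixteen sites, and the quick N-lobe will seldom be full alongside the sluggish C-lobe. An Adair-Klotz equilibrium value for fully loaded calmodulin could leave my answer at least a hundred times too large.

That means nine loading states, and I will let all of them bind kinase. Admitting only the full state would cost a factor of three or four, a much smaller mistake in the other direction. Around each binding loop, the equilibrium constants must multiply to one. Paired subunits get a phosphorylation rate near 1 per second with four ions, or 0.05 to 0.1 with one complete lobe.

Anything above 2.5 µM fully loaded calmodulin means a bug. To prioritize measurements, I will sample parameters and rank partial rank correlations at one second, expecting pairing affinity to matter. My slide should say that these error factors are model estimates awaiting a bench check.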